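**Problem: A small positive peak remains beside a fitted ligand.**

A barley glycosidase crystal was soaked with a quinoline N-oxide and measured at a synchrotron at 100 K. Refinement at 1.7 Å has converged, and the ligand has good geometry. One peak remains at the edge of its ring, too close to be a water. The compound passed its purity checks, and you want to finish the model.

Such peaks can arise when the oxygen moves from nitrogen to a ring carbon, apparently during exposure, however pure the stock. Evidence is limited, so test your own crystal. Compute a simulated-annealing omit map without the ligand or nearby waters, exclude a ring flip, and locate the oxygen. In the refined difference map, negative density on oxygen plus positive density 1.2–1.4 Å from an adjacent carbon suggests the 2-quinolone. Negative density alone suggests oxygen loss. Refine each candidate under its own restraints and deposit the supported one, naming the soaked compound too. If neither wins, retain the N-oxide and note the doubt.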